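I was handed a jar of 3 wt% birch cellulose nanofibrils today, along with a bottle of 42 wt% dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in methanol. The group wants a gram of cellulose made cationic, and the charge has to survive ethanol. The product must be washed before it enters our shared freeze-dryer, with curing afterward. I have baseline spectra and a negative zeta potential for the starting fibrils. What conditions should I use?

The order of operations decides this. I would normally silanize at pH 4, but that keeps silanols stable until the oven fixes them. My wash comes first and could remove nearly everything. I will use pH 8 and allow a full day, which probably lets the silane condense enough to stay put.

1. I will stir 33 g of suspension with 133 mL of methanol for 30 minutes.
2. In another flask, I will add 83 mL of silane solution to 333 mL of water, adjust to pH 8 with dilute sodium hydroxide, and stir for two hours at room temperature.
3. I will combine them, confirm that the pH is still 8, and stir unheated for 24 hours.
4. I will centrifuge, wash thoroughly with water, and freeze-dry.
5. I will cure at 110 °C for an hour. The range is 110–150 °C for one to three hours, with no known optimum.

I should weigh the silane solution, since the dose in mmol/g is 1000 × solution mass × 0.42 / (496 × dry cellulose mass), with masses in grams. Mine comes to about 60. Less might do, but that is untested, so any leaner batch needs a full-dose batch beside it.

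Before handing anything over, I will wash a portion with ethanol and compare it with untreated fibrils. I want a positive zeta potential, infrared bands near 2850 and 1467 cm⁻¹, and solid-state carbon-13 signals at 12–33 ppm. Thermogravimetry should show extra losses near 230 and 470 °C. A lone step near 350 °C would mean failure.

These checks cannot separate grafted silane from deposited polysiloxane, so I will claim only retention. I also need electron microscopy on redispersed material, because pH 8 brings particles of roughly 10 µm and dried fibrils redisperse poorly.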